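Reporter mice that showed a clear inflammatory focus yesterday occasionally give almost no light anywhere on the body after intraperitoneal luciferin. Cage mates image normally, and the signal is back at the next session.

This is almost certainly a missed intraperitoneal injection, with the luciferin going into the cecum, intestine or bladder. It happens even in practiced hands, and explains why the whole animal goes dark, its cage mates are fine, and it recovers by the next session. Less often, the dose leaks out or lands in abdominal fat, giving a weak or delayed signal.

When it happens, check for wet fur, make sure the mouse is warm and breathing normally, and image again five to ten minutes later. A climbing signal suggests slow absorption. If it stays dark, give another full dose, usually 150 mg/kg, at a different site and image after your normal delay. If the light returns, delivery was the problem.

To make misses rarer, use a fresh 27 to 30 gauge needle, tilt the mouse head down, and enter shallowly in its lower right quadrant, since the cecum usually lies on the left. If they persist, switch to subcutaneous injection in the scruff, which is more reliable. Make that change between studies and run a new time course, as the peak may shift.

Treat the dark images as technical failures rather than zeros. Set one rule for all groups, based on loss of baseline signal at a site away from the lesion, and flag any redosed measurements.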